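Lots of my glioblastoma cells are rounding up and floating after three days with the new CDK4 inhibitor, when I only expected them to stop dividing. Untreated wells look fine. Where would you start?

I'd start with the dose, since CDK4 inhibition usually leaves cells flat and attached, and off-target toxicity is the likeliest cause. At a few micromolar, even selective inhibitors may reach other CDKs.

- Titrate from 10 nM to 10 µM, measuring DNA content and EdU or phospho-Rb at 24 hours and death at 72 hours, floaters included. Use the lowest dose that arrests in G1. G2/M accumulation, or similar killing in an Rb-deficient line, suggests another target.
- Add a matched vehicle control, as untreated wells won't reveal solvent toxicity. Keep DMSO at or below 0.1%, and look for precipitate.
- Run 0.5 to 1 µM palbociclib alongside. If both drugs kill at doses that just suppress phospho-Rb, the death may be on-target. If only yours does, switch compounds. If neither arrests, check for Rb loss.

Test today's floaters with trypan blue too, because glioblastoma cells can detach alive. If they're viable, try laminin-coated plates.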